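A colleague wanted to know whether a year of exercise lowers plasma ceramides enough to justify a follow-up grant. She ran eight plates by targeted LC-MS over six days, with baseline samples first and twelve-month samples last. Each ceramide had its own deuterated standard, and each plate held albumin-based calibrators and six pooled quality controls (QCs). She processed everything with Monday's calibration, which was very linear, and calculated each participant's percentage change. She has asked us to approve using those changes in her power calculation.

Most people would also choose one good curve and trust the deuterated standards to handle the rest. However, the ratio of a lipid to its own labelled analogue can move over several days, and sphingolipids are where this has been noticed most. Results are then multiplied by roughly the current slope divided by the slope used. Because her twelve-month samples ran last, a slope that fell by a fifth would look like a 20% benefit of exercise. Linearity on Monday cannot exclude that.

The power calculation should wait for these steps.

1. Fit every plate's series on its own as R = a + bC, with R the area ratio, C the concentration and weights of 1/C. For exploratory work, accept curves with r² above 0.99 and at least six standards within 25% of nominal.
2. Requantify each sample and QC as C = (R − a)/b, taking the accepted curve closest in injection time on the same instrument. This is the step that matters most. Merging all eight curves would preserve any time trend.
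3. Plot slopes and QC concentrations against injection time, and compare the QC coefficient of variation (CV) before and after. Look for a CV within 25%, no trend and no jumps between curves. Drift has no established usual direction, and her run may prove stable, in which case pooling is acceptable.
4. Recompute the changes. A relative difference between two single measurements has a standard deviation near √2 × CV, so a 15% CV puts about 21% of analytical noise on one person's change.
5. If nearby curves or QCs cannot demonstrate stability and adequate precision, remeasure the affected pairs in interleaved replicates beside a fresh curve.

For the follow-up, she should keep an evenly spaced series on every plate, spread the QCs throughout, add a closing series and randomise both visits across the run.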